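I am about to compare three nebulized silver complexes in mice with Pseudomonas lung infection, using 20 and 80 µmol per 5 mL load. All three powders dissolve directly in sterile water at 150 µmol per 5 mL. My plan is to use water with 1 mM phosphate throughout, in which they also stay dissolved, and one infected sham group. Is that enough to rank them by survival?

Yes, your design supports that ranking. A shared vehicle becomes a concern when poorly soluble candidates lead you to put everything in DMSO, which may change a drug's benefit differently at different doses. Your complexes all dissolve in water well above the highest load, and no animal will inhale a cosolvent. One vehicle and one sham are appropriate.

Randomize infected mice among the six treatment arms and the sham, and run them concurrently. Give the sham the same dilute phosphate, which also supplies the ions that some nebulizers need. Keep load volume, exposure time and treatment schedule identical, and have someone unaware of the assignments apply your humane endpoints.

For each arm, subtract the proportion of sham mice surviving from the proportion of treated mice surviving, and report a confidence interval. Plot the survival curves and compare the complexes at matching doses, allowing for multiple comparisons. You can rank all three directly, although small groups may leave close competitors unresolved.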